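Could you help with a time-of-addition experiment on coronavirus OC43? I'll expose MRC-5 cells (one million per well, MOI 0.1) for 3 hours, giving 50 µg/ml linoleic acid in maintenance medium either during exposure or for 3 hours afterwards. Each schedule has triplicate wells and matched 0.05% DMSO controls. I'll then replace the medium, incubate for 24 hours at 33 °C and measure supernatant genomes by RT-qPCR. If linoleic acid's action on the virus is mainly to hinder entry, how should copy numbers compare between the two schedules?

I'm starting from what time-of-addition designs rely on: a drug that leaves when the medium is changed, and an infection whose entry step falls mostly within the chosen window. Three hours should let much of the productive OC43 entry occur, but linoleic acid is less obviously removable, because cells take it into their lipids.

Could retained fatty acid make the later treatment look equally effective? At MOI 0.1 most cells start uninfected, so it might hinder a second round of entry. To erase the contrast, though, that round would have to dominate the yield and inhibition would have to persist almost undiminished. Much of the retained fatty acid will be esterified or metabolised, and 24 hours at 33 °C allows limited secondary spread. Any persistent effect would also apply to both schedules, while only the early one blocks the original inoculum.

I also wonder about toxicity, since 50 µg/ml is about 180 µM and maintenance medium has little albumin to bind it. Both schedules get the same three-hour pulse, so moderate injury should lower both similarly. A parallel viability reading would show whether it contributes.

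Finally, RT-qPCR counts leftover inoculum. That could set a floor and compress the difference, but medium changes remove most of it, and new genomes should dominate the controls.

I expect clearly fewer copies when linoleic acid is present during exposure. Treatment afterwards should give values near its matched DMSO control, or modestly below it through effects on late entry and spread.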